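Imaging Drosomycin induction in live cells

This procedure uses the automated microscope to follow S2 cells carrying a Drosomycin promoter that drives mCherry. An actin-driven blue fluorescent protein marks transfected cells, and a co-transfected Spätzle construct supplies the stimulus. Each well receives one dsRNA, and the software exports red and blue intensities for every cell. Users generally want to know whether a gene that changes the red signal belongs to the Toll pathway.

The Drosomycin promoter in Spätzle-stimulated S2 cells needs both Dorsal and Relish, although upstream Imd components are dispensable. A Relish well used as a negative control would therefore make a sound experiment look nonspecific. Assign pathways with upstream knockdowns.

1. Begin with a calibration plate covering MyD88, Dorsal, Relish, Dif, PGRP-LC, Imd, Tab2 and Kenny. The expected pattern comes from luciferase assays and differs among laboratories, so check it with your stock and this reporter.

2. Deliver the dsRNA and all three constructs together, and image after about 48 hours. Include control dsRNA wells with and without Spätzle to define full and absent induction. Use lacZ dsRNA, because GFP dsRNA can silence GFP-derived blue proteins.

3. Select cells by blue fluorescence, so that those with no induction still count. Subtract background and calculate R as red divided by blue for each well. Percent activity is 100 × R(knockdown) / R(induced control).

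4. Inspect the pattern. MyD88, Dorsal and Relish wells should lose most induction, while the rest should largely retain it. Dim Relish wells alone are no evidence of contamination, off-target silencing or Imd signalling.

5. Put MyD88 on every later plate as the blocking control, and Imd or Kenny as the control that should stay bright. This choice matters most, because these proteins distinguish the two inputs where Relish cannot.

6. Show that the Imd-side dsRNAs are active by suppressing Attacin A luciferase induced for four hours with heat-killed E. coli. If the upstream ones also dim the Spätzle response, look for an unintended Imd stimulus.

7. When a candidate knockdown brightens cells, combine it with MyD88 or Imd dsRNA. Loss of the increase identifies the adaptor required. It leaves the order unresolved, since a downstream inhibitor may hold back that adaptor's basal signal.

8. Validate candidates in infected and uninfected flies using several target genes, which can respond differently. Adults rely mainly on Dif for Toll responses, so this calibration does not apply to them.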